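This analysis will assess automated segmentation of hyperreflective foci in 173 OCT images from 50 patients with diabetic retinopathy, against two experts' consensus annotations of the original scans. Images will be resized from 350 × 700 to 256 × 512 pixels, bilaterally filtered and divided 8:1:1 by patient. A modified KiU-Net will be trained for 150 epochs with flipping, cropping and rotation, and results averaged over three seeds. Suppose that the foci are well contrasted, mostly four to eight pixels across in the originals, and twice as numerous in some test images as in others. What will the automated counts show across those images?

My first concern is whether the foci survive preprocessing. Resizing scales both axes by about 0.73, so a focus four to eight pixels across becomes roughly three to six pixels across, with its shape preserved. Losses would become serious if many foci were only one or two pixels wide, or separated by a single pixel. At these sizes I would expect only the smallest or most tightly clustered ones to vanish or merge. KiU-Net also has a branch that enlarges its feature maps to retain fine detail, which suits objects like these.

Next I wonder whether the bilateral filter could erase foci along with the speckle, since both are small and bright. The filter weights neighbouring pixels by similarity in intensity as well as by distance, so a well contrasted focus is averaged mostly with itself. To erase it, the intensity tolerance would have to approach the contrast between focus and retina, which would be an unusually aggressive setting. Faint foci would be vulnerable, but they are not the main population here. Because the experts annotated the original scans, any erased lesions would also appear as misses in the evaluation.

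Could counting errors flatten the twofold difference? Missing a similar fraction everywhere would leave the ratio intact. Compression needs either a steady background of false detections or much more merging in crowded images. As a rough illustration, true counts of 20 and 40 with two false detections each would become 22 and 42, still a ratio of 1.9. Hiding the difference would take false detections outnumbering real foci, or extensive confluence, and nothing here suggests either.

I therefore expect the automated counts to track the consensus counts, with images containing twice as many foci giving roughly twice the count. There will be occasional misses, merges and false detections, and outlines may agree less well than counts, but the difference in burden should remain clear.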